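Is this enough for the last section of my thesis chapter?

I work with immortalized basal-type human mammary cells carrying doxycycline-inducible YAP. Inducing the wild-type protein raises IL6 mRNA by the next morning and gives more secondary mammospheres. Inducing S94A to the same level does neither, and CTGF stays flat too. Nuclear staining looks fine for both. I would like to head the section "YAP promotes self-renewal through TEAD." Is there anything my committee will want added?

Best answer: People commonly treat an inactive S94A as proof of TEAD dependence, but the mutated surface serves more than one partner. Association with SRF suffers too, and CTGF responds to both factors. Your heading could even be backwards, since removing TEAD can raise IL6 and sphere numbers in cells like yours. So far, you have shown that YAP needs that region.

What your committee should ask for is wild-type YAP induction after TEAD knockdown.

Start with qPCR for all four TEADs, and make a stable shRNA line covering every expressed paralog. Make a control shRNA line and, ideally, an SRF one. In each, compare empty vector with wild-type YAP, giving doxycycline throughout. Don't switch to a hyperactive allele, whose anchorage-independent growth would muddy the sphere assay.

Before interpreting anything, make sure the cells are healthy and CYR61 and ANKRD1 have dropped. Otherwise you have no valid test.

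Now subtract the vector value from the YAP value within each line, and divide the knockdown difference by the control difference. Do this separately for IL6 and spheres, and plot the raw numbers in case the baseline moved. About zero supports your heading. About one or higher argues against it, although leftover TEAD might still contribute. Anything between could reflect partial dependence or weak knockdown.

Follow with an shRNA-resistant TEAD rescue to check for off-target effects. Include DNA-binding and YAP-binding mutants to see whether each readout involves the complex.

Should TEAD prove unnecessary, profile RNA a few hours after induction, look for enriched transcription factor target sets, and knock down the candidates. Ask whether S94A binds them less well and whether depleting them lowers YAP occupancy at target promoters. SRF is a good first guess, but its support is limited, and a pull-down from lysate won't establish direct contact.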